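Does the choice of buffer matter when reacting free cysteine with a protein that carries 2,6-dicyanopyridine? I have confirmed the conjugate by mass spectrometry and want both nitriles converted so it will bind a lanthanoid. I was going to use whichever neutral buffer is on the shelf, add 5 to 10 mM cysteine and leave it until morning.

Yes, it needs salt, and you also need far more cysteine. This reaction is sluggish compared with related cyanopyridine chemistry. At your concentration, expect little or no overnight conversion without NaCl, and only about one addition with it.

Use **300 mM NaCl together with 0.5 M cysteine**, 10 mM TCEP and 50 mM Tris-HCl, adjusted to pH 7.5. Treat 50 µM protein for 30 minutes at 25 °C. Salt sensitivity may differ between proteins, so verify two additions of 104 Da each before lowering the salt.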